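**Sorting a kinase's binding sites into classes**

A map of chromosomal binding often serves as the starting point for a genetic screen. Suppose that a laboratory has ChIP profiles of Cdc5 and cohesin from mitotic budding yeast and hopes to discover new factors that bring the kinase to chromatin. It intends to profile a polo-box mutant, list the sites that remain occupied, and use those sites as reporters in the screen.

Such a list is meaningful only if the mutant abolishes docking. The phosphate pincer allele H641A/K643M does not, as it preserves roughly 50–70% of the signal at cohesin sites. Those sites would be classed as independent, although they rely almost wholly on the polo-box and on phosphorylatable serines in Scc1.

Classify sites with an allele that alters the peptide-binding cleft, either W517F/V518A/L530A or W517F/H641A/K643M, after repressing a wild-type copy. Subtract the untagged background from both mutant and wild type, then take their ratio. Cohesin sites should approach zero. Signal that survives, as subtelomeric signal does with W517F/V518A/L530A, is worth pursuing.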